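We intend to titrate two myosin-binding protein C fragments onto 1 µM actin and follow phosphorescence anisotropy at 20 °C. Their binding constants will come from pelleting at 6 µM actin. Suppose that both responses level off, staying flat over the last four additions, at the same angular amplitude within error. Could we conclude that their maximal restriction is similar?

Your binding and motion measurements use different filament concentrations, and apparent constants don't always travel between them. For unknown reasons, a fragment may bind only about half as much as predicted on dilute actin while another is unaffected. That could happen here, and it would distort any quantity calculated from occupancy, such as cooperativity or effect per molecule.

To affect your conclusion, though, occupancy would have to enter the calculation. You would be reading both plateaus directly, and relabeling the horizontal axis cannot change their height.

You can therefore conclude that maximal restriction is similar, with no further binding experiments. Subtract each plateau amplitude from that of bare actin, and report the two differences with their uncertainties.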